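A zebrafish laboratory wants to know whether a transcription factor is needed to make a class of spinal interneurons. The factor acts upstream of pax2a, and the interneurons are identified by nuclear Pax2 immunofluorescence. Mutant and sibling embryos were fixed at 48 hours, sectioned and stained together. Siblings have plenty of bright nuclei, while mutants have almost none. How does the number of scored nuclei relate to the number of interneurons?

First establish that the stain can detect these interneurons in the mutant itself, at an age or position where they persist. The reason follows from how a count is made.

Suppose a nucleus holds an amount of antigen a, and the protocol yields signal k per unit of antigen. The nucleus is scored when ka exceeds a threshold T. For N cells:

Expected count = N × fraction of cells with a > T/k.

Losing an upstream regulator can reduce N, a or both. If a drops below T/k throughout the population, the count is zero whatever N is. Siblings show only that normal amounts clear the threshold, and staining together equalizes only k.

You therefore need to raise k without raising background. On adjacent mutant sections, compare citrate retrieval, acetone (−20°C for 10 minutes, then 10 minutes of air-drying before blocking) and both, including no-primary controls. Support for acetone is limited to mouse PAX7, and it may harm other epitopes. Apply the best treatment to both genotypes.

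Finally, check N with an independent marker, and report number and intensity separately.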